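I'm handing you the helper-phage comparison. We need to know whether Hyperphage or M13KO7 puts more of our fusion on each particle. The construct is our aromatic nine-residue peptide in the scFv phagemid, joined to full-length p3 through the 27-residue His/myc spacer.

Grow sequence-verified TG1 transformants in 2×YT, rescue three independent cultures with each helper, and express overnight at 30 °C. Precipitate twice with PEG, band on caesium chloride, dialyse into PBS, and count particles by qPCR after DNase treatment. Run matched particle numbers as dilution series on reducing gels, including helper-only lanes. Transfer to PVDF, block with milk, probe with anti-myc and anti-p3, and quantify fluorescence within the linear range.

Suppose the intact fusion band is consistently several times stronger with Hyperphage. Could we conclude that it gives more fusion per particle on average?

What we are measuring is a ratio, fusion protein over particles, so let's examine each half. The familiar display blot relies on a large insert, such as an scFv, moving the fusion well clear of ordinary p3. Our peptide and spacer add only 36 residues, roughly 4 kDa, so the two forms may run close together. That would make a displayed fraction calculated from anti-p3 alone unreliable. However, anti-myc sees only the fusion, and our denominator comes from qPCR, so we don't need the bands resolved. Helper-only lanes check cross-reactivity.

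Could the aromatic peptide distort the signal? It might promote sticking or bury the tag on native phage, but denaturation should remove that masking. It remains attached to p3, so it will not pass through the membrane as a free peptide might. The same fusion transfers in both arms, and caesium chloride banding should remove most free protein and debris carried through PEG.

The denominator needs more thought, because qPCR counting assumes one target genome per particle. Hyperphage supplies no functional p3 gene, and a shortage of p3 can produce long particles containing several genomes. We would then overcount Hyperphage particles and load too few, which works against the supposed result. Likewise, with phagemid-specific primers, particles carrying M13KO7 genomes would go uncounted and add signal to that lane. To create a severalfold false advantage, we would need a large bias in the opposite direction, which is unlikely with these helpers. DNase deals with unpackaged DNA, and the dilution series guards against saturation.

Finally, the blot cannot tell us how copies are distributed among particles or whether the peptide is accessible for binding. Neither is needed for a claim about average incorporation.

I would go ahead as written and read a consistent, severalfold stronger intact anti-myc band as more fusion per particle on average with Hyperphage. The exact factor carries some uncertainty from genome counting, but I am quite confident that the risk of getting the direction wrong is low.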